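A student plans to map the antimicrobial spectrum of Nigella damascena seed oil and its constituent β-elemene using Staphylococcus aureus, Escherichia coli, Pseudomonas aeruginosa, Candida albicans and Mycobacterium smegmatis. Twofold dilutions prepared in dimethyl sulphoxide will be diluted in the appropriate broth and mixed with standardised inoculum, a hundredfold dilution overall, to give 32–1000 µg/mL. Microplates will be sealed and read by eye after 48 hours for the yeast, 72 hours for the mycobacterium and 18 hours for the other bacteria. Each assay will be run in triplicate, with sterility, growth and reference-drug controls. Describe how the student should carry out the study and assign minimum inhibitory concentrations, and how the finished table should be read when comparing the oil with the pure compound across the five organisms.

I start with the stocks. A hundredfold dilution means 3.2–100 mg/mL in DMSO and 1% solvent in every well. Could that inhibit growth? These organisms generally need several percent before visible growth fails, and the solvent is constant across the series, so it is very unlikely to create an endpoint. Including 1% DMSO in the growth control covers it.

Next the sample enters broth. β-Elemene is a poorly soluble hydrocarbon, so much of it will form droplets or enter the plastic, while the oil's more polar constituents dissolve more readily. Droplets can still feed compound into membranes, so inhibition remains measurable, but the concentration is the amount added. During incubation some could evaporate or oxidise, especially over 72 hours, although sealing limits this. I would distrust small differences for these reasons while accepting large ones.

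Finally, someone looks at the well. Droplet haze could resemble growth at the highest doses, but an uninoculated dilution series should distinguish it from a pellet or heavy turbidity.

I would go ahead, checking that stocks are homogeneous, mixing immediately and sealing each well tightly. Use Mueller–Hinton broth at about 5 × 10⁵ CFU/mL for the ordinary bacteria, a suitable mycobacterial broth for M. smegmatis, and buffered RPMI at about 10³ CFU/mL for Candida, at 35–37 °C. With valid controls, the MIC is the lowest concentration without visible growth at the stated time. Report the median, using >1000 or ≤32 µg/mL for off-scale results. Lower values mean greater susceptibility under these conditions, with the two Gram-negatives probably least susceptible. Within each organism, treat one dilution as a tie and fourfold as meaningful. A lower MIC for β-elemene is consistent with it contributing to the oil's activity, depending on its share of the oil, while a lower MIC for the oil suggests other constituents add activity or improve delivery.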